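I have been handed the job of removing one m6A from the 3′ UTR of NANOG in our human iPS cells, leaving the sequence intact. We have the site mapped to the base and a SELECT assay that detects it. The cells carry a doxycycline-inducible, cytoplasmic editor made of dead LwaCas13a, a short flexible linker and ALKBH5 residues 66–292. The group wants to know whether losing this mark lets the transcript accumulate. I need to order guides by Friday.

Residues 66–292 are only the catalytic domain, and they sit on a short linker. That decides my design. I would otherwise bind beside the site, since ALKBH5 prefers single-stranded RNA, but with this fusion a gap of just 3 nt can mean no demethylation. My spacer has to cover the adenosine. Offsets published for full-length ALKBH5 on dCas13b do not transfer.

Calling the adenosine 0, I will take −14 to +13, check that those 28 nt are unique, and order the reverse complement. Nobody knows the best position within the spacer, so I will add two shifted windows that still contain 0. The boundary has been mapped at only one site, so I will include a flanking guide too, as a likely negative.

After about 24 hours of induction, I will run SELECT and calculate 2^(−ΔΔCt), normalising to an unmethylated NANOG position and to uninduced cells. More product means less methylation, and I expect only partial removal. Before crediting any accumulation to demethylation, I need a non-targeting control and my best guide with the inactive H204A fusion.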